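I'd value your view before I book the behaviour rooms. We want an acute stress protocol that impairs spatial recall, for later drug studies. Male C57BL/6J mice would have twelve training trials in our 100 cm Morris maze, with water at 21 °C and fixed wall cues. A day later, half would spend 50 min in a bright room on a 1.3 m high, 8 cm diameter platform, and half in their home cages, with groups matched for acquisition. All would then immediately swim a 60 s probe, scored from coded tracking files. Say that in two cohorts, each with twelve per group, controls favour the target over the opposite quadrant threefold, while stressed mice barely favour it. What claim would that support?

The groups learn equally and the stress comes a day later, so acquisition is ruled out and consolidation should be largely complete. Could the stressed mice simply be swimming badly? Standing on a platform for 50 minutes is unlikely to exhaust them, and a slower mouse that remembers should still favour the target over the opposite quadrant. It would take substantial floating or wall-hugging to erase that preference, and either would be obvious in your tracks. With blind scoring and a direct group difference in both cohorts, you could claim that acute elevated-platform stress reproducibly impairs recall of a day-old spatial memory in male C57BL/6J mice, tested immediately afterwards. Book the rooms.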